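When a drug disappoints, why not add more? Consider atirmociclib, which inhibits the cell-cycle enzyme CDK4. Moderate doses deplete proliferation proteins, but high doses bring several back, probably by inhibiting related enzymes and trapping cells at a later stage. A drug's relatives-in-target can push a measurement the other way.

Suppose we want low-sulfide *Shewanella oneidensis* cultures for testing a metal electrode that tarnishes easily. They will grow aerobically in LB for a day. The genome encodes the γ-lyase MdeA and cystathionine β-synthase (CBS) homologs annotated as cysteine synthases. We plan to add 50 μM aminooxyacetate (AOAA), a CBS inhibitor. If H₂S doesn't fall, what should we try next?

We, too, are aiming at an enzyme family whose members do different jobs, and inhibiting the wrong member can undo our purpose. The cysteine synthases stand where those related cell-cycle enzymes stood, except that the trouble starts at a low dose. They share CBS's cofactor but consume sulfide, so our treatment would leave more to tarnish the electrode.

In this bacterium AOAA raises H₂S even in rich medium, most likely by blocking the cysteine synthase CysK, whose deletion also raises it. So drop AOAA and go after the producer. MdeA supplies about 70% of the output, and the γ-lyase inhibitor propargylglycine, at 7.5 mM, should cut lead acetate staining below a tenth of control. Verify that with strips exposed for about 20 hours, normalized to cell density.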